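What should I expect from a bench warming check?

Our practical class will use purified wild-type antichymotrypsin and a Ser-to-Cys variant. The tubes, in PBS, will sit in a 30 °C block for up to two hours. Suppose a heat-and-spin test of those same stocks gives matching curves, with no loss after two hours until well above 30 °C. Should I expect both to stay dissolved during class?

Yes, you should. Matching buffer curves become a trap when they are taken as proof of normal behaviour in cells. One serpin variant, yeast-made Arg378Cys C1-inhibitor, can equal wild type in buffer but prove less heat-stable in 30% Ficoll, so a suspected biological defect calls for testing both media. Your tubes will simply sit in PBS, and your test covers those very stocks for the full period. Ficoll would add nothing to that answer. Rely on the PBS result and put both proteins in the block.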